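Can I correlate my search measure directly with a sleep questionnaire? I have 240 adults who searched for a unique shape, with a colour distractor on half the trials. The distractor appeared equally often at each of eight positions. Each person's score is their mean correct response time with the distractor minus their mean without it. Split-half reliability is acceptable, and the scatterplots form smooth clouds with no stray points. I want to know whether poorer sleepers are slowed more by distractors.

Yes, an ordinary correlation answers your question.

Extra work is needed in a similar design, where the distractor favours one position and the advantage at that position is treated as a person's learning ability. People who are captured more have more to suppress, so that score can borrow its associations from capture. One then adjusts for capture using the no-distractor baseline, and checks whether reliability survives removing bivariate outliers.

Your distractor visited all eight positions equally often. There was no favoured position to learn, and your score measures capture itself, which is exactly what you are asking about. Adjusting for capture would remove your quantity of interest. Your plots also give no sign that a few people are propping up the reliability.

Calculate Pearson's correlation between the slowing and the questionnaire score, and report it with a 95% interval and the scatterplot. Give the reliability of both measures, since measurement error weakens the observed relationship. Describe the result as an association, because this design cannot show that poor sleep causes distraction.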